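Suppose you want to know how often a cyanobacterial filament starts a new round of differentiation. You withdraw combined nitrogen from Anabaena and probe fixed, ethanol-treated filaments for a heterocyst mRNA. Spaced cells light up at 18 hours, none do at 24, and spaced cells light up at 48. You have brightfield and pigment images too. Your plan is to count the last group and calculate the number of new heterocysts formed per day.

Before you count those cells as new, look at their walls. Mature heterocysts can regain labeling after a blank spell, probably because an envelope that initially excludes probes loosens with age. Calling every late positive a proheterocyst would inflate your rate. So hide the probe channel and classify first: reduced pigment marks a proheterocyst, while reduced pigment plus a thick envelope marks a mature cell. Calculate your rate from changes in those counts, allowing for filament growth. Then overlay the probe signal to see which classes label, because how many mature cells recover is unknown.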